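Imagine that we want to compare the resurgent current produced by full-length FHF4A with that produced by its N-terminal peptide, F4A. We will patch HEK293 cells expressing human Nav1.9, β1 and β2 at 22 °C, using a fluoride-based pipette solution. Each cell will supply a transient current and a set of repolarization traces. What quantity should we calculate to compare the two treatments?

Calculate the normalized height of the early hump, and keep the late current as a second quantity without subtracting it. This follows from what makes up the trace at time t after repolarization:

I(t) = L + T(t) + R(t) + S(t).

L is leak, and T is the rapidly fading tail. R is resurgence, which with FHF4A at −70 mV peaks at about 2 ms and decays with a time constant near 8 ms. S builds slowly, lasts at least a second, and occurs without FHFs too. Even when R is zero, the maximum after the tail still returns S, so that maximum cannot define resurgence.

To see all the terms, step from −120 to +30 mV for 20 ms, then spend 1 s at each voltage from +10 to −100 mV. Supply F4A at 1 mM inside the pipette, where it also serves as a positive control. Include peptide-free cells with no FHF or with FHF2B. They lack R, so overlaying normalized traces locates it, most clearly near −85 mV.

Now deal with the other terms. L is present throughout, so estimate linear leak where channels are closed and subtract it. Avoid T by starting at 4 ms. Avoid S by stopping before it develops. Then calculate:

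Resurgent fraction = largest inward current in that interval ÷ peak transient current at −30 mV.

Since R can peak before 4 ms, this may fall short of its true height. The timing is a working compromise that has not been shown to beat other choices.

Finally, read the current after 990 ms, when only S remains. The early reading is approximately R, so early minus late would give R − S and understate resurgence. We therefore compare protein and peptide by the resurgent fraction, and present S alongside it.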